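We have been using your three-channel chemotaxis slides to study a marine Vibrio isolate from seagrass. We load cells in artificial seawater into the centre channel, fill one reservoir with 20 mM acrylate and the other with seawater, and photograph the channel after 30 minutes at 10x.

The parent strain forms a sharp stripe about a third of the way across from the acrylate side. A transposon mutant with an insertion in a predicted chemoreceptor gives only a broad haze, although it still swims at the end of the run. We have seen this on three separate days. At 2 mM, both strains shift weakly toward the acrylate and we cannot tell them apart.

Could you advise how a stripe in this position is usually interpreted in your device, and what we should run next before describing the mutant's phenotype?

A stripe partway across usually marks a balance point, where cells are attracted from the seawater side and repelled by something nearer the source. Your mutant's normal response at 2 mM suggests that it still senses acrylate and may have lost the avoidance that sharpens the stripe, so I would not yet call it an acrylate taxis mutant.

Check the pH of the 20 mM solution first. Seawater is weakly buffered, and acrylic acid at that concentration will make it strongly acidic, so the stripe could reflect acid avoidance. Repeat with both reservoirs and the cells in seawater containing 10 to 25 mM HEPES, all adjusted to pH 8 after adding the acrylate. Alongside, run seawater acidified with HCl to the original solution's pH, and seawater on both sides. If neutralising removes the stripe, pH is involved, even if HCl alone does not reproduce it, since weak acids also acidify the cytoplasm.

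That would not yet make the mutant acid-blind. If the whole channel acidifies by 30 minutes, which a pH indicator will show, the haze could reflect altered behaviour in acidic medium. To test avoidance directly, film both strains for the first 30 seconds beside a fine acid-filled needle that leaves bulk pH unchanged.

If the stripe survives, or you already used neutral sodium acrylate, try 5, 10, 20 and 40 mM and photograph every 5 minutes. A stripe at a preferred concentration should settle farther from the source as the dose rises. One that keeps travelling suggests a developing gradient or consumption of acrylate or oxygen, which you can test with tenfold fewer cells. Cells can also stall where their receptors saturate or their swimming slows, so film the source side. Active turning back indicates repulsion, whereas sluggish cells indicate trapping. A fluorescein run will show the approximate gradient and reveal any flow, so do that before converting position to concentration.

Finally, compare swimming speed and taxis toward an unrelated attractant such as serine, then complement the insertion or make a clean deletion to exclude effects on downstream genes. Plot cell density across the channel for each day. For now, you can say that the mutant is motile and retains weak attraction at 2 mM, but fails to form the parental band at 20 mM.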